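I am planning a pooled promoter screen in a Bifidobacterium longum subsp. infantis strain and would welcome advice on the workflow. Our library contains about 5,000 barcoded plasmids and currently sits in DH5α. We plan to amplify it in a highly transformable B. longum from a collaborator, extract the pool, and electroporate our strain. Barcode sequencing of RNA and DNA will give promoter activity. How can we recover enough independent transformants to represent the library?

Your biggest avoidable risk is the passage through the collaborator's strain. Its ease of transformation tells you little about how your cells will treat its DNA. Mismatched methylation can give fewer transformants than no methylation, even within a species, and here that means lost barcodes. Enzymes that attack methylated DNA are the likely, though unproven, cause.

Move the pool from DH5α, which also methylates DNA, into dam⁻ dcm⁻ E. coli. Collect many more colonies than there are variants, purify the pool, and confirm barcode coverage.

Because few strain pairings have been examined, run a pilot before considering the collaborator's host. Give aliquots of one recipient batch equal amounts of a representative plasmid from each source, with three replicates and a DNA-free control. Calculate colonies per microgram, correcting for the fraction plated. Stay with unmethylated DNA unless the other source beats it, and scale the number of electroporations accordingly.

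If coverage remains too low, remove your strain's restriction sites from the backbone, or make a donor from your own strain by disabling its restriction endonucleases while preserving its methyltransferase and specificity genes.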